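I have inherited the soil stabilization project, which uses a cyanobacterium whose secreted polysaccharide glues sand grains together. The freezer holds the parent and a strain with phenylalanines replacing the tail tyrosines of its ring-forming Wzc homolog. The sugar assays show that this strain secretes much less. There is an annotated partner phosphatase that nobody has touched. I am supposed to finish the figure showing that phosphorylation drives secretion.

Before drawing that arrow, I need to ask what else phenylalanine changed. If the missing hydroxyls fastened neighboring subunits, this strain could be acting phosphorylated, and my arrow would be wrong. That is only a possibility here, so I will test it with the native tail. I need a Walker A lysine-to-alanine kinase, a phosphatase knockout and the combination, with kinase and phosphotyrosine blots. Less sugar from the dead kinase and more from the knockout would support the figure, whereas the opposite would indicate inhibition. The combination should track the dead kinase.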